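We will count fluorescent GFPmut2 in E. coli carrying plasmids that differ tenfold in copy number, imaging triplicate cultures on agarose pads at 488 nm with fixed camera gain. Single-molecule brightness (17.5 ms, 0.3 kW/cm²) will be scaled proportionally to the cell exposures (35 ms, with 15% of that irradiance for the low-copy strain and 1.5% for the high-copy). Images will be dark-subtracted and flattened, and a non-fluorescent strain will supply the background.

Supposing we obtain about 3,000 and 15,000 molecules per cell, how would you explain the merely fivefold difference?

Your camera responds to photons from mature GFP, plus anything else that glows in that band, so I would first ask whether the optics could turn a true tenfold difference into fivefold. That needs a twofold error in one strain relative to the other.

The proportional scaling is the obvious candidate. At 0.3 kW/cm², each GFP is excited roughly 100,000 times per second and stays excited for about 3 ns, which is far below saturation. Blinking or bleaching could make the calibration molecules somewhat dimmer, but that error would multiply both counts equally and cancel in the ratio. The cells receive only 45 and 4.5 W/cm² for 35 ms, where the response should be close to linear. Any extra bleaching would affect the more strongly illuminated low-copy strain and so widen the difference.

Flavins and the pad also contribute light, and cells without GFP would show just that signal. To explain your result, however, background would have to supply about 1,700 of the 3,000 low-copy molecules after subtraction. E. coli autofluorescence is roughly hundreds of GFP equivalents, and your non-fluorescent strain, imaged at each setting, removes most of it. Nor should the brighter cells hide their own signal, since 15,000 molecules is roughly 25 µM, which absorbs negligible light across a micrometre.

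I would therefore read the fivefold difference as real: the high-copy cells contain about half as much fluorescent GFP per nominal plasmid copy. Most likely, expression rises less than proportionally with gene dosage, for example because a shared transcription factor or other expression capacity becomes limiting, or the actual copy ratio in your growth conditions is below ten. Plasmid qPCR on the same cultures would separate these possibilities, and measuring gfp mRNA would show whether any shortfall arises at transcription or later.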